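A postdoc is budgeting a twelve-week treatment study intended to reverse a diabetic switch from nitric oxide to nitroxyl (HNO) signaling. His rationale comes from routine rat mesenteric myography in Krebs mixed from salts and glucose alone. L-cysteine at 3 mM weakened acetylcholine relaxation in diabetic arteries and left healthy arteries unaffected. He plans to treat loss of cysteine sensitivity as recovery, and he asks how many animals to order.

The natural first move is a power calculation on the difference between groups. That difference, however, may reflect no switch at all. When Krebs lacks a chelator, recently added cysteine can inhibit the same HNO donor in diabetic arteries yet miss it in healthy ones, where EDTA reinstates the inhibition. His healthy baseline is uninformative, and apparent recovery could merely be assay failure.

The order should wait for a repeat with about 26 µM EDTA present throughout. Each group, including any later treated group, needs full acetylcholine and Angeli's salt curves with and without a five-minute pretreatment with 3 mM cysteine. Support for EDTA is narrow, so he must see Angeli's salt inhibited before interpreting that group.

He should count either a rightward displacement or a depressed maximum. ΔpEC50 is control minus cysteine, and 10^ΔpEC50 gives the fold shift. Both ΔpEC50 and the maximum change need confidence intervals.

With working controls, inhibited acetylcholine responses support HNO without proving it, and spared responses argue against extracellular HNO. He can size the study on whatever group difference survives.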